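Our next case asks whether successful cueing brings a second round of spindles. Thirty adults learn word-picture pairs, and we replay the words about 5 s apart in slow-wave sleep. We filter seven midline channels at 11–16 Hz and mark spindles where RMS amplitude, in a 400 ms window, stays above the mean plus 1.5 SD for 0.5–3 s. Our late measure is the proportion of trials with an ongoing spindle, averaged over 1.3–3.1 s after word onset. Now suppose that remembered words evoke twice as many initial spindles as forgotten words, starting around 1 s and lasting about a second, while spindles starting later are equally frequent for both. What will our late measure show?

Let's draw a time axis with the word at zero. We put the initial spindle from about 1 to 2 s, and our late window from 1.3 to 3.1 s. The two overlap for 0.7 s, roughly 40% of the window.

Now suppose we announced a second round of spindles and were wrong, although sleep stage, artefact rejection and detection all checked out. Where would the error be? It would be in the word "ongoing". Our measure counts a spindle at every moment it is present, whenever it began. The detector can be perfectly accurate and we will still count the tail of the first response as late activity.

Is that big enough to matter? For a rough illustration, we give remembered words an initial spindle on 30% of trials and forgotten words one on 15%. That 15-point gap, multiplied by 0.7/1.8, adds about 6 percentage points to the late average. Since later spindles are equally frequent, we have nothing to offset it. To escape the overlap, the initial spindles would have to end by 1.3 s, and they last well beyond that.

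We might also worry that the 400 ms RMS window smears the edges. It could move them by up to roughly 0.2 s, which changes the size of the spillover a little, but the overlap exists without it.

So our late measure will be higher for remembered words, even though they bring no extra second round. We should see the difference concentrated between 1.3 and about 2 s, then fading as the initial spindles end. To ask our real question, we should count new spindle onsets in a window clear of the first response, say 2.3–4 s, and also split trials by whether an initial spindle occurred, since spindles are followed by a refractory period. Under our supposition, the overall late onset rates will be equal.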